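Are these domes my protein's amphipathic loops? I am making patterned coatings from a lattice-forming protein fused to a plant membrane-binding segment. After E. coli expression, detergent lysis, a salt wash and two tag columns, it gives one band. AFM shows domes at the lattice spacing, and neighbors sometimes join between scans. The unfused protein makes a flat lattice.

They might be E. coli lipid held by the loops. Such cargo can apparently survive that whole procedure without spoiling a gel. It would copy the lattice spacing and be absent from your unfused control, just as the loops would. Joining is suggestive, but images cannot establish composition.

Extract both proteins and their buffer with chloroform and methanol. Run thin-layer plates with standards for your detergent, phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. To estimate lipid per protein, measure phosphorus in the washed organic fraction, subtract the blank, correct for recovery of a lipid spike and divide by moles of protein. Establish your detection limit too.

Should lipid appear, try CHAPS while the protein is on the column, then dialyze and confirm that the load fell and the lattice still assembles. Losing the domes and restoring them with lipid strongly supports cargo. Call them loops if sensitive tests are negative and their tip-corrected volume stays near 1.2 nm³ per kDa of contributing segment.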